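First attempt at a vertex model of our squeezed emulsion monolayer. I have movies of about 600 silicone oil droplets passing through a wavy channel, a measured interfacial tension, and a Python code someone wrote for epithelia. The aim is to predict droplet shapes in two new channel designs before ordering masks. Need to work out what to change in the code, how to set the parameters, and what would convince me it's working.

I would turn the code into a quasistatic dry foam model, calibrate it on one movie and test it on the rest. That suits slow flow and area fractions above roughly 0.98 at best. Check that shapes stay the same when you halve the flow rate, because otherwise you will also need drag from the plates.

Make the energy tension times total edge length, and remove perimeter elasticity, motility, division and noise. Give each droplet its measured area, with a penalty stiff enough to hold it within 1%. Add sliding side walls, then drive the packing with a piston well upstream. Advance about 1% of a diameter per step, minimise, flip short edges and minimise again until nothing changes.

Internal edges carry twice the interfacial tension times the channel depth, and wall edges carry half that. Your measured tension only sets the stress scale, so the parameter that matters for shape is the edge length at which neighbours swap. Measure it between junction centres at the onset of rapid collapse, in about 50 events. Junctions touch at roughly a third of the mean edge length at an area fraction of 0.99, but contacts can collapse with about one junction width of flat film left. The threshold may therefore be twice as long, and waiting for junctions to touch would overpredict elongation. Make new edges slightly longer than this threshold so they don't immediately flip back.

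For validation, first confirm that equal cells in a honeycomb relax to 120 degree junctions and that halving the step changes nothing. Then start from a segmented frame and compare elongation, orientation and swap locations along the channel, using the same analysis for both. Area moments are a good shape measure because they tolerate pixel noise. I would be convinced by agreement within the scatter between movies, ideally including a different constriction, with no retuning. Individual swaps won't match for long.

If the real films are visibly curved, add a few points along each edge or use Surface Evolver. Use a deformable particle model if the corners are well rounded or the threshold exceeds about half the mean edge length, where flips become unreliable. A doubled threshold reaches that limit near an area fraction of 0.995. Before ordering masks, run both designs with the threshold shifted by 30% either way and check that your choice survives.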